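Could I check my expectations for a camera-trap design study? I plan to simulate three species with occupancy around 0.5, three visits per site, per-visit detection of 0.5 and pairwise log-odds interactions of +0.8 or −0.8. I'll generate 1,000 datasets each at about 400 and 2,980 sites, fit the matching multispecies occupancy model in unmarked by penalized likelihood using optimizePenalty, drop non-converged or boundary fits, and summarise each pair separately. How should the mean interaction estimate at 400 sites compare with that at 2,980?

Three visits at 0.5 detect a species at 87.5% of occupied sites, so even 400 sites should give few failed fits, and dropping them will hardly shift the means. Ordinary maximum likelihood would land near ±0.8 at both sizes.

The penalty changes that, though. optimizePenalty uses cross-validation to choose a ridge penalty, which pulls coefficients towards zero. It rewards prediction, so it will accept some bias in exchange for lower variance. At 400 sites, I'd put each interaction's standard error at roughly 0.25 to 0.3, enough noise for shrinkage to pay off. At 2,980 sites you have about 7.5 times the information, so a similar penalty has much less pull. Averaging 1,000 datasets won't remove this bias, and its size may vary between pairs because the interactions and intercepts are correlated. Fitting the same datasets without a penalty would measure it.

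Expect the mean estimates to be closer to zero at 400 sites, for both signs: very roughly 0.6 to 0.75 in magnitude, against just under 0.8 at 2,980.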